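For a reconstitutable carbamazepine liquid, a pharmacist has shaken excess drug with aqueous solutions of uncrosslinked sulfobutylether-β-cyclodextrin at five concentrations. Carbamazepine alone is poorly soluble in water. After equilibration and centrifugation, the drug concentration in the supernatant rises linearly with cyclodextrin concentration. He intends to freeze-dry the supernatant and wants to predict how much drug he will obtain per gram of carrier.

Start by asking where the bound drug ends up. With an insoluble, crosslinked nanosponge, water supplies little dissolved drug and loaded particles can be lost in the pellet, so soaking in ethanol and collecting the solid can work better. This carrier is uncrosslinked and dissolved. Its complex stays in the supernatant, and his aqueous procedure is sound.

Excess crystals hold free drug at its intrinsic solubility, S₀, replacing each molecule that binds. For one-to-one binding with constant K, the complex concentration is B = K × S₀ × F, where F is free cyclodextrin and all concentrations are molar.

Total cyclodextrin is C = F + B. Substitution gives B = C × KS₀ / (1 + KS₀). Total dissolved drug is therefore D = S₀ + bC, where b = KS₀ / (1 + KS₀) is the slope of his line.

Freeze-drying retains both solutes, so the grams of drug per gram of carrier equal (D × drug molar mass) / (C × carrier molar mass). He should use the supplier's average molar mass for the cyclodextrin, dry the supernatant as planned and confirm the prediction by assay.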